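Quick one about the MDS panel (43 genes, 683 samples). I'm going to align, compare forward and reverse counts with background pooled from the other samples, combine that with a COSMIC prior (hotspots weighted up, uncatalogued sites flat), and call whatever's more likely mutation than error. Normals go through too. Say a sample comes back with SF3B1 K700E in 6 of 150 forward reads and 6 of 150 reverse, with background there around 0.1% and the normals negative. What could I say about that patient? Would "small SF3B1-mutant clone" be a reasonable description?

Yes, "small SF3B1-mutant clone" is a reasonable description. Twelve mutant reads out of 300 gives a variant allele fraction of 4%, which corresponds to about 8% of the sampled cells if the mutation is heterozygous and the locus is diploid. Counting uncertainty puts the allele fraction at roughly 2 to 7%, or about 4 to 14% of cells.

Since K700E is a major hotspot, I did consider whether the COSMIC weighting could have promoted noise into a call. That would require the reads to be borderline, and yours are far from it. At 0.1% background, you expect about 0.3 erroneous reads in 300, and you have forty times that. Under a simple Poisson model, the chance of twelve or more is roughly one in 10^15. Real errors are more variable than that model allows, but the margin is ample even across 683 samples, and you would make the same call with a flat prior. The even split between strands is what a real variant should give, and the negative normals show that the same pipeline, with the same prior, isn't routinely producing K700E calls.

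I'd report it as "SF3B1 K700E detected at 4% variant allele fraction (12/300 reads), consistent with a small clone comprising roughly 8% of sampled nucleated cells."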